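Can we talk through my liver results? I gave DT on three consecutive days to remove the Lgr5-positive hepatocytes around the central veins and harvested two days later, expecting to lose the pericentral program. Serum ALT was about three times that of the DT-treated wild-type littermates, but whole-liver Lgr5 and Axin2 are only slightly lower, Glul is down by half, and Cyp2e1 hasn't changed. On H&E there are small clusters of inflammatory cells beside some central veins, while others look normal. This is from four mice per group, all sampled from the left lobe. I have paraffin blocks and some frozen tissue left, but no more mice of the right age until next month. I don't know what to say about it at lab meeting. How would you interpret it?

My best reading is partial, patchy ablation of the innermost pericentral hepatocytes. The ALT rise and focal inflammation fit modest cell death. Glul is confined to the one to three cell layers around the vein, whereas Cyp2e1 extends much farther, so Glul can halve while Cyp2e1 barely moves.

The small Lgr5 change has two plausible explanations:

- Many target cells escaped, which fits the normal-looking veins.
- Neighboring hepatocytes moved in and switched on Lgr5 and Axin2, because the central vein endothelium still supplies Wnt and R-spondin.

Stain your blocks for glutamine synthetase first, scoring how much of the circumference is positive around roughly 20 central veins per mouse. Broken rings beside intact ones would support patchy killing. Add Ki67 for repair and, if available, Lgr5 in situ hybridization. Lgr5 signal within the gaps would favor replacement, although intact rings could be either spared or restored. Next month, harvest about 24 hours after the first and last doses, sampling several lobes, to separate these.

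At lab meeting, I'd say: "DT caused mild injury and halved Glul, consistent with partial pericentral ablation. This is four mice per group at one time point, and I'm testing incomplete killing versus early replacement."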